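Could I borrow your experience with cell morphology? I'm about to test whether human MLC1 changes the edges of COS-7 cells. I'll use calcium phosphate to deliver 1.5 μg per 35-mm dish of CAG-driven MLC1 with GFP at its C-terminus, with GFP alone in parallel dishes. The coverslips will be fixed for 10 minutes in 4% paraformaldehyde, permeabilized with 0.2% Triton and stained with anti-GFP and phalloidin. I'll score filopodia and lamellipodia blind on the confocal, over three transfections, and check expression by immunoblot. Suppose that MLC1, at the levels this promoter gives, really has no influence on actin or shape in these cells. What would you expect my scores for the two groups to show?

The scores depend on which protrusions are visible. Phalloidin reports filamentous actin in the same way in both groups, whereas anti-GFP reports where each construct sits. Membrane-bound MLC1-GFP could outline thin filopodia better than soluble GFP, suggesting extra protrusions and revealing the group. That would matter if edges were judged in the GFP channel, but phalloidin provides an independent view, and this fixation and permeabilization should preserve the actin in both groups alike.

The bulky tag might also disturb MLC1's C-terminus and alter shape. To create a false positive, however, the fusion would have to gain an activity that neither MLC1 nor GFP has alone. Tags more commonly impair function, and here there is no effect on shape to lose. The GFP dishes also share the calcium phosphate exposure and control for GFP itself, so a sizeable artefact is unlikely.

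The two groups should therefore show similar filopodia and lamellipodia scores, with ordinary COS-7 variability and no consistent difference across the three transfections, even with good expression on the blot. GFP should be used to identify transfected cells, and their edges scored on the phalloidin channel alone.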